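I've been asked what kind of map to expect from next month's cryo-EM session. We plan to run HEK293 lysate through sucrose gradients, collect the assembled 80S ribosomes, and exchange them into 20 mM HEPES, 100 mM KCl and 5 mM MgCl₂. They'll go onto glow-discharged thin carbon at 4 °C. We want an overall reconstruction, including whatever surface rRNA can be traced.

The exchange takes away something that has surrounded the particles throughout purification. That matters when a specimen relies on the departing ingredient for protection, because its exposed parts can then be spoiled and look merely mobile. Isolated human 60S subunits are a case in point. Short of sucrose, they can clump or lose peripheral order, perhaps through surface contact, so I'd keep those in about 12% while concentrating and 1.2% on the grid.

But that concern applies to free subunits. Ours will be assembled ribosomes, in a buffer that keeps them together, and these reportedly need no sucrose and are routinely imaged without it.

I expect a well-resolved core, with the usual weaker density for mobile stalks and long expansion segments. I'll do the exchange as written and freeze in the plain buffer.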